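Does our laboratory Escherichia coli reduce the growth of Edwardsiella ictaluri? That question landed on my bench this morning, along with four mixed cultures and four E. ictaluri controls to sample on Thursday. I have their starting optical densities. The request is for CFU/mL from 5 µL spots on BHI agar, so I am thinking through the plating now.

A spot count arises when single cells land apart and each grows into a colony. E. ictaluri may not manage that on plain BHI, where it can appear only as patches. Presumably crowds remove peroxide that stops lone cells. E. coli makes catalase and might provide the same protection, obscuring any inhibition.

Bovine liver catalase at 100 U/mL restores single colonies, so all eight cultures will go on one supplemented batch. With 2,000 U/mg powder, I need 50 mg per litre, freshly dissolved, filtered, and added to autoclaved agar at 45–50 °C.

Before Thursday I will compare plain and supplemented plates, since the observation behind this involves only one strain. I will also plate each species alone to confirm that yellowish colonies identify E. ictaluri. Should E. coli overgrow it, I will combine selection with catalase and verify recovery against nonselective catalase agar, because plain BHI cannot be assumed reliable.

After incubation at 30 °C and a 48-hour recheck, my CFU/mL will be mean colonies per spot × dilution factor ÷ 0.005.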